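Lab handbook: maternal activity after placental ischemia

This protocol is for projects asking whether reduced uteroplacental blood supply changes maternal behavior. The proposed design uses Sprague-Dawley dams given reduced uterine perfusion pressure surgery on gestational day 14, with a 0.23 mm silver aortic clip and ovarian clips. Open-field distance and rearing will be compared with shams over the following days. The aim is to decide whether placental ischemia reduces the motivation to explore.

Walking and rearing both depend on hind legs that lie downstream of the aortic clip. At placement, that clip cuts aortic flow by about 85%, far beyond the 35–40% usually quoted. Surgeons' experience is that it occasionally causes paraplegia. A dam that moves less might simply have ischemic legs.

1. Omit the aortic clip. This matters most, because it preserves aortic flow to the limbs used in the test.
2. Put 0.10 mm clips on both uterine arteries and both ovarian arteries. These restrict the uteroplacental supply and raise blood pressure about as much as the conventional operation.
3. Match the dissection and anesthesia in shams, because surgery itself affects activity.
4. Measure blood pressure and count surviving fetuses. Litter size falls by more than half with either operation, so sparing the legs does not spare the uterus.
5. Measure urinary protein and fetal weight if you intend to discuss them, since neither operation reliably alters them.
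6. Base conclusions about exploration on selectively clipped dams and their matched shams.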